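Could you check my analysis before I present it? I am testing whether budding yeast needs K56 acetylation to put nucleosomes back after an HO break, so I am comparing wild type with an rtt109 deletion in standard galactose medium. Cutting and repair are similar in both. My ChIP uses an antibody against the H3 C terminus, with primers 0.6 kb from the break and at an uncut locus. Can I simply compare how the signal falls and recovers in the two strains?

Reading deposition straight from a ChIP trace can fail when the antibody recognizes H3K56ac, because sirtuins seem to remove that mark before it accumulates. Your antibody recognizes H3 whether or not K56 is acetylated, so deacetylation cannot hide returning histones, and you need no sirtuin inhibitor.

Go ahead as planned. Calculate IP/input near the break, divide by the control locus, and scale to the preinduction value. Plot biological replicates alongside the repair curves. With comparable repair, weaker H3 recovery in the mutant supports a reassembly defect.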